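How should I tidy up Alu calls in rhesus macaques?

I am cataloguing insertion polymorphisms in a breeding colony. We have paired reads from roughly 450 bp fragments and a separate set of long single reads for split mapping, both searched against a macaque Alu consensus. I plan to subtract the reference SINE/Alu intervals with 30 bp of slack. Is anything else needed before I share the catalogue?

Best answer: You need two masks. Macaques also carry genes and pseudogenes for 7SL RNA, Alu's ancestor, whose reads can pass as Alu. RepeatMasker labels them srpRNA, so pull out 7SLRNA separately and drop all calls within 200 bp.

For calls resting on pairs alone, increase your Alu slack to one fragment length, at least 450 bp here. Normal pairs with extreme spans create phantom insertions well past 30 bp. Long, uniquely anchored split reads lack that problem, so spare them.

Treat both distances as starting guesses in macaques, and extend them if calls still pile up just outside.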